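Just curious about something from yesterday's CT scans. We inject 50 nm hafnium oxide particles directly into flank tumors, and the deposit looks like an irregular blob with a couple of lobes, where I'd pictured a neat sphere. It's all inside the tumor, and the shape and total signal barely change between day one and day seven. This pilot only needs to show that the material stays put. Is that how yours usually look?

An irregular, lobed deposit is normal for an intratumoral injection. The suspension follows the paths of least resistance between tumor nodules, along septa and back up the needle track, so it rarely forms a sphere.

With everything inside the tumor and the shape and total signal stable through day seven, your pilot shows what it needs to. Report deposit volume and background-subtracted integrated signal relative to day one, using the same scan settings and threshold, and add a pair of matched images.

If you move on to irradiation and want more even coverage, inject slowly across two or three sites and wait about 30 seconds before withdrawing the needle.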